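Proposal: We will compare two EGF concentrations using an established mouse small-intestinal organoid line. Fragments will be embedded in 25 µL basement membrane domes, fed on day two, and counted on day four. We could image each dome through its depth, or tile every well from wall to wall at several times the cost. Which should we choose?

Review: Restricting the field misleads when the excluded part holds something distinctive. Brain imagers meet this when motion averaged over retained frames omits the worst movements. In adult pheochromocytoma cultures, organoids can emerge outside the dome after about two weeks, so dome images may miss them and later feature a dense cluster instead.

That error requires growth beyond the matrix. Mouse intestinal organoids are well established to grow where they are embedded over a routine four-day culture, so the dome holds the population you want. Choose dome imaging, apply one size threshold to both groups, and compare organoids formed per fragment plated. Feed and harvest in the ordinary way.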